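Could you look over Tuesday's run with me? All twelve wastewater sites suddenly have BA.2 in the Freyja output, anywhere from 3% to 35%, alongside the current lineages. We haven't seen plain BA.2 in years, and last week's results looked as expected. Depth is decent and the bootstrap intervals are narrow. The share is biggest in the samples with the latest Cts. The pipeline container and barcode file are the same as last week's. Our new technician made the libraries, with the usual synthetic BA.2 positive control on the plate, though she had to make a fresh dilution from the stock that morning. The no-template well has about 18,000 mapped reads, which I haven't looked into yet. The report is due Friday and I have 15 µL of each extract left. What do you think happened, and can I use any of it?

The synthetic BA.2 control almost certainly contaminated the run, most likely while the stock was being diluted. A similar dose in every well takes a bigger share of the weaker samples, just as you see. Narrow bootstrap intervals don't help, because the contaminant reads are real reads.

To confirm it, run the no-template well through Freyja, where I'd expect nearly pure BA.2. If your control comes as non-overlapping fragments, as Twist's does, amplicons spanning the joins should also lack BA.2. If they contain it, consider old amplicon carryover.

There are three likely routes:

1. Stock got into shared water, master mix or a pipette, which best fits all twelve sites. Replace opened reagents and clean the bench and pipettes with fresh 10% bleach, then water.
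2. The dilution was too strong and spread across the plate. Look for more BA.2 near the control well, and quantify the dilution.
3. The extracts themselves were contaminated. Walk through the morning with your technician, without blame, and ask whether they were open near the stock.

I'd remake the libraries today, after cleaning, with about 5 µL of each extract if your protocol allows. Include the extraction blank and two or three no-template wells, and leave out the BA.2 control, using a good extract from last week instead. If BA.2 persists with clean no-template wells, re-extract from retained wastewater. Start that now if the extracts were open near the stock.

I wouldn't report Tuesday's proportions, even with BA.2 subtracted, because current lineages share many of its mutations and the remaining estimates may be distorted. If the blank contains only BA.2, you can provisionally report current lineages as detected where their own mutations are well supported. If the rerun misses Friday, send those detections and say that proportions are delayed by a control failure. Concentrations measured before the stock was opened still stand.

In future, dilute the stock in a separate area, freeze single-use aliquots, and add the control last.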